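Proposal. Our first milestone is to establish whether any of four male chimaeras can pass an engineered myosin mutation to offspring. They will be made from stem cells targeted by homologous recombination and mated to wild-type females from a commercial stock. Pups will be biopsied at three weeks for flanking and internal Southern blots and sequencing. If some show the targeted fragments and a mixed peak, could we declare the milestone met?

Review. One might ask whether the mutation could come from the mothers, but they are wild type.

More interesting is that all the assays cover one small region, and methods with the same restricted view can unanimously support a mistake. For knock-ins, that mistake is to infer replacement when a large tandem duplication has kept a normal copy alongside the mutant. The pup's other chromosome conceals it, so normal copies are undercounted.

Such a duplication could be present here, but it matters only to claims that depend on what else the chromosome carries. This milestone asks whether the mutation passes from father to pup. The engineered base could have no other source, with or without a normal neighbour. Run the assays as proposed, and report germline transmission for each sire with a positive pup.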